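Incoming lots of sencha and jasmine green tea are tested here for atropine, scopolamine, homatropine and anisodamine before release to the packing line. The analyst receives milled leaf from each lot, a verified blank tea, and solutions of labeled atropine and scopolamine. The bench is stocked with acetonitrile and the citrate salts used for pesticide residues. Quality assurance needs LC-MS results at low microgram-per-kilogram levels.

1. Weigh 2.5 g of powder and add the labeled standards, so that they experience every later loss.
2. **Add 20 mL of acetonitrile and no water.** This choice matters most. The soak used for pesticides markedly reduces alkaloid peaks. At pH 5 to 5.5 the alkaloids are protonated, and they probably stay behind in any aqueous layer.
3. **Vortex for one minute, then shake for 30 minutes.** The extra contact helps atropine, scopolamine and homatropine, although you should expect no gain for anisodamine.
4. Add about 1.6 g of a 4:1:1:0.5 blend of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate. This is a quarter of the usual dose, and more appears not to help.
5. Vortex for one minute and spin for five minutes at about 3,600 × g to settle the solids.
6. Treat 6 mL with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, then spin again. This removes acidic interferences and residual moisture.
7. Dry 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol and filter. The twentyfold concentration makes traces measurable.
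8. For each new tea type, run dry and hydrated blanks with matching acetonitrile volumes, because step 2 rests on little replication and is validated only for green tea. Record raw areas for spikes added before extraction (A), spikes added after it (B) and solvent standards (C). A/B is absolute recovery, and B/C under one means suppression.
9. Permit hydration only if those raw figures support it. Corrected recoveries can sit near 100% even when most of the analyte is gone.
10. Cross-check reference or naturally contaminated tea against an acidified aqueous methanol extraction, since alkaloids within plant fragments may be harder to release than spikes.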